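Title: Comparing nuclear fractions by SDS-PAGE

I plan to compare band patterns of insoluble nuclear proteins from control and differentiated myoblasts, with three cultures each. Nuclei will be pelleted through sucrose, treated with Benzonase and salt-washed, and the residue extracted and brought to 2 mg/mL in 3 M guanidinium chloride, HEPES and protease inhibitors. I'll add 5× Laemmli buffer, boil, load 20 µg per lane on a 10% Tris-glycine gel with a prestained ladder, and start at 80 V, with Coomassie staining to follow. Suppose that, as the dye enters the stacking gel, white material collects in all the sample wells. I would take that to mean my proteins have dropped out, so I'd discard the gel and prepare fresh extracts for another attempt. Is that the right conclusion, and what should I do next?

White material in a well shows that something is insoluble, but does not identify it. Protein aggregation is plausible for a nuclear residue, yet 20 µg is little material to produce a conspicuous deposit in every lane. DNA is a weak candidate after Benzonase and would usually make samples stringy. Potassium can precipitate dodecyl sulfate, but little should remain from an earlier salt wash.

The extraction buffer offers a much stronger explanation. Each load contains 10 µL of extract and 2.5 µL of Laemmli buffer, giving 2.4 M guanidinium and roughly 2% SDS. Guanidinium and dodecyl sulfate form a poorly soluble salt, which can look clear when hot and separate on cooling. Each well holds roughly 250 µg of SDS, over ten times the protein mass, and the running buffer supplies more. The deposit is therefore probably mostly detergent salt, and fresh extracts in the same buffer would reproduce it.

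Whether the protein is trapped with it is a separate question. Some may be, but as guanidinium migrates towards the cathode and diffuses away, SDS arriving from the upper buffer can carry protein into the gel. Usable bands remain possible, although the salt may slow and distort them. A clean ladder would settle little because it contains no guanidinium. Uneven trapping could also mimic a difference between control and differentiated cells. Staining costs little and shows directly how much protein entered, whereas discarding the gel loses that evidence.

The deposit is very probably guanidinium dodecyl sulfate and does not establish that the proteins are lost, so keep the extracts. First, finish and stain this gel, treating its patterns as provisional. Second, if lanes are weak or distorted, which is fairly likely, precipitate aliquots of all six existing extracts with nine volumes of cold ethanol, wash the pellets, dissolve them fully in Laemmli buffer and rerun them. New extractions are unlikely to be needed.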